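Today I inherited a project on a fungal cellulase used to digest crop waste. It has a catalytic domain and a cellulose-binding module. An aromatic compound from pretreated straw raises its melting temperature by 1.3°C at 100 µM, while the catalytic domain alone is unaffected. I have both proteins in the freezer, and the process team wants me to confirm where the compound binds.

The module is the tempting answer, but its exposed aromatic face could hold many molecules weakly. A detergent might give the same small shift and lose it with the module. My priorities are to test that and to look for saturation.

First, I will prepare both constructs at 7.5 µM with identical buffer and DMSO. Each gets vehicle, compound, the known ligand cellobiose, or 100 µM CHAPS, which matches the compound and is far below the concentration where micelles form.

Second, I will add compound on top of saturating cellobiose. A further shift would suggest contact outside that pocket, without showing specificity.

Third, I will calculate ΔTm = Tm(additive) − Tm(reference), with errors from replicates. The reference is vehicle, or cellobiose alone for the mixture. If CHAPS and compound match across constructs, these melts cannot establish a site. The evidence for this comparison is narrow, and other labs see mixed effects, including destabilization. I have to check the direction and size on this cellulase.

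Fourth, I will run surface plasmon resonance with twofold dilutions from 200 µM, if the compound dissolves, using cellobiose as the positive control. I will fit response against concentration with R = Rmax × C/(Kd + C). For one site, Rmax should not exceed the immobilized protein response times the compound-to-protein molecular weight ratio. No plateau and an excessive Rmax would indicate nonspecific or very weak binding.

Fifth, I will check stoichiometry by isothermal titration calorimetry, subtracting dilution heats. Flat heats would leave weak binding open, since a sigmoid needs protein well above Kd.

Finally, I will name the module only if binding saturates at a sensible ratio and the constructs agree. With detergent-like shifts and no saturation, I will tell the team that the interaction depends on the module, with no evidence of a specific site at these concentrations. It could still slow digestion.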